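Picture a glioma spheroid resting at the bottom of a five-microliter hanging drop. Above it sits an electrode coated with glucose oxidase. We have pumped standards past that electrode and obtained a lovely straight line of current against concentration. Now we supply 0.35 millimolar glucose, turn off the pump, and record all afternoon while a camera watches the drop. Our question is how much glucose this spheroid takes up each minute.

You will be tempted to read the answer off that straight line. But what does the electrode actually detect? It detects hydrogen peroxide, the enzyme's product. During calibration, flow swept the excess away. Now it stays, and clearing it can take hours. The current may even climb as glucose disappears, making a hungry spheroid look idle.

This happens more in some devices than others, for reasons nobody has pinned down, so test yours. Put a hydrogel electrode with no enzyme in each drop, and run drops with no tissue, at your real volume, concentration, and duration. Calibrate at both ends, because peroxide wears out the enzyme. If the extra electrode stays nearly silent and the empty drops read true once you allow for evaporation, use your line.

If it reports plenty of peroxide, the information you want lies in the decay rates. Keep recording until the slow tail is plain. Separately, halt the flow on a solution of peroxide alone, and call its decay constant kP.

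Next, deal with evaporation. Use drop height to fit V(t) = V0 − Et, subtract background from the current, and multiply by V/V0.

Glucose decays and feeds a peroxide pool that also decays, so this corrected signal follows a·exp(−kP·t) + c·exp(−kt). You already know kP, which leaves k for glucose.

Remember that the sensor eats too. For a thin coating recovering half its peroxide, its constant is roughly S/(F·V0), the calibration slope divided by Faraday's constant and the starting volume. Take that from k, and you have the spheroid's constant, kS. Glucose is C(t) = C0·exp(−kt)·V0/V(t), and our answer is kS·C(t)·V(t).

We have assumed a mixed drop, a linear sensor, and uptake proportional to glucose, and we have ignored cells destroying peroxide. The accumulation is well observed, but the reconstruction is only lightly tested. Harvest some drops and assay them.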